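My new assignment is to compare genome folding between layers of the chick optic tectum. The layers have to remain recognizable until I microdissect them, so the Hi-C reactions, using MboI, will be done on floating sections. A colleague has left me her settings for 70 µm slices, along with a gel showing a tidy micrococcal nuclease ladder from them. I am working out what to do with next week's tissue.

Getting the slices down to about 10 µm comes before everything else. Her ladder reassures me about her fixation, but that nuclease works at thicknesses where MboI does badly. If I copied her settings, I could finish with beautiful layers and hardly any ligation products.

I do worry about shredding them. Still, 8–10 µm liver holds together in 1.2% SDS for an hour at 65°C when it has had 4 h in 1% paraformaldehyde at 17°C. I will begin with those conditions and resist shortening the SDS step, since the longer treatment helps digestion.

I cannot assume that a limit drawn from mouse liver is exact for bird brain. My first block will go to slices of 10, 20, 40 and 70 µm, each sampled before MboI, after MboI and after ligation. I want to see long DNA become a lower smear and then a crisp high band again.

I will also be collecting pieces of nuclei, so I should mark twice as many profiles as the cells I need in each layer.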